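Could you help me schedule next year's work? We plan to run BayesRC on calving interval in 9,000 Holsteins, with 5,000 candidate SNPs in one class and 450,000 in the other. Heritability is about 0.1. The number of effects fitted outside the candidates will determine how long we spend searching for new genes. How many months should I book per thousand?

Your calendar assumes that an effect originates where the model puts it. When a faint signal has many correlated stand-ins, credit tends to drift towards the group offering the most. Here, the 450,000 SNPs offer substitutes in linkage disequilibrium with your candidates, so you could book months to find genes already on your list.

Even when an annotation holds all of 4,000 causal variants, BayesRC can fit a couple of hundred effects outside it, or up to about 3,000. Your count could be leakage, missed signal or both.

Schedule a calibration first. Simulate phenotypes on your 9,000 genotypes at heritability 0.1, with every causal variant among the candidates, then with increasing fractions outside. Refit replicates using the same classes. If the all-inside scenario reproduces your real table, book no search time on the strength of those counts.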